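Can a sound protein fragment miss a real partner? Bcl-xL inhibits a calcium-release channel, but removing its membrane anchor for easier purification can abolish that effect, although the protein remains folded. Possibly the anchor concentrates or orients it beside the channel.

Similarly, antibodies that neutralise HIV at one sugar-bearing site often escape capture by an isolated envelope subunit, and so are undercounted. They may prefer the assembled envelope, or the manufactured subunit may carry different sugars. In both cases, a convenient piece replaces the whole, and a real interaction is overlooked.

**Exercise.**

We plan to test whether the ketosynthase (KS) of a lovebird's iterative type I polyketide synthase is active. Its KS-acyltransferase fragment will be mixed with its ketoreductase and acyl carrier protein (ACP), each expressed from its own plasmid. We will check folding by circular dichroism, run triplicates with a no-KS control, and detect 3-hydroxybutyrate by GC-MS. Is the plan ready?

**Solution.** The ACP has lost its attachment, as Bcl-xL has, and good folding is again no guarantee. The KS fragment, like the envelope subunit, may also be an incomplete target. An excised ACP can even be loaded normally and still give no product, probably because it needs tethering. We could thus call an active KS inactive.

The plan needs an addition that neither comparison predicts. *E. coli* holo-ACP, a naturally separate type II carrier, supports condensation with one bird enzyme whose own excised carrier fails. Test it beside the lovebird ACP from the outset, each at 100 µM holo protein with 5 µM KS fragment. Verify carrier loading and KS priming by mass spectrometry. If neither yields product, suspect the KS fragment too and try full-length enzyme.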